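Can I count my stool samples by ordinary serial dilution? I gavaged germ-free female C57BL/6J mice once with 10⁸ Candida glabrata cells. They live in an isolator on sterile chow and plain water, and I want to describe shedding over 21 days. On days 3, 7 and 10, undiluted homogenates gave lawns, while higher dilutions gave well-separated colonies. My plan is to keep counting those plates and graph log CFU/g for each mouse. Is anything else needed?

Your plan is fine. Extra care is needed when C. glabrata is given to untreated mice with their normal gut bacteria. Those animals may carry only about 10³ CFU/g in the cecum, which diluted samples can easily miss, or they may clear it within days. Three-week carriage under those conditions is supported by just one facility, and labs disagree for unknown reasons, so anyone using such mice should check with a plain-water pilot.

Your mice are germ-free. They have no bacterial competitors to hold the yeast down and no resident community to preserve, and your lawns on day 10 show that you are far above the detection limit.

Continue weighing the stool, homogenizing it and making tenfold dilutions. Choose plates with roughly 30 to 300 colonies, then calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × stool mass in grams). Graph the log values for each animal through day 21, keep up your routine isolator contamination checks, and describe the result as shedding from monocolonized mice.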